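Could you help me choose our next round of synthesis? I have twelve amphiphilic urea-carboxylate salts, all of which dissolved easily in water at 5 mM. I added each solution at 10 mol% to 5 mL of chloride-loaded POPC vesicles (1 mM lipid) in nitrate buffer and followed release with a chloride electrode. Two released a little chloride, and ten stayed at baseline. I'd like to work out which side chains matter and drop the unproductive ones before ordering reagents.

Self-associating amphiphiles can show no significant chloride transport from a plain-water stock yet be active from DMSO. Your ten flat traces therefore cannot rule out any side chains yet, even though the solids dissolved. Rebuild the ranking first.

1. Make all twelve stocks at 5 mM in neat DMSO. Add each directly to stirred vesicles, without predilution in water or buffer. This is the change that matters most.

2. Begin at 10 mol%. Aliquot volume = (mol%/100) × lipid concentration × suspension volume / stock concentration. You need 100 µL, giving about 2% DMSO.

3. Raise the dose by adding more volume, since changing stock concentration can alter aggregation. Run matched DMSO blanks up to the largest volume, and stop where the solvent causes leakage.

4. Fit efflux at 270 seconds against dose to the Hill equation to find the dose giving 50% efflux. Salts like these may need more than 15 mol%, so go higher before rejecting any.

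5. Repeat a few representatives from plain water and 95:5 water/ethanol, keeping the assay, dose and vesicle batch the same. A difference after blank subtraction means that activity depends on delivery.

6. Check mixtures separately, especially racemates, which can aggregate even in DMSO. In quantitative proton NMR at stock concentration, signal missing relative to an internal standard reveals large aggregates.

Keep step 5 even if time is short, because the evidence covers one compound family and results vary between labs. Mostly aqueous stocks can work: some of these salts are similarly potent from 95:5 water/ethanol and DMSO in a pH-gradient assay. Why that outcome differs is unknown.

Then choose side chains from the DMSO ranking, reporting stock solvent and concentration with every potency. If the eventual application needs aqueous delivery, test that formulation before committing to a synthesis.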